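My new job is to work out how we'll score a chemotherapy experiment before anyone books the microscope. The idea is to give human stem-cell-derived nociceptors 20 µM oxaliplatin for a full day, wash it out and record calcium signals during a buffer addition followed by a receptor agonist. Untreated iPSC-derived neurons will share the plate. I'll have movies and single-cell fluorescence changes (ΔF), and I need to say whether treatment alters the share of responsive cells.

My instinct is to use buffer mean + 3 SD, but that needs a quiet control. After this treatment, some nociceptors give real calcium responses to buffer, even two hours after washout. That's known for one line and pipetting setup, so I should look for it in ours. It wouldn't take many cells: if a tenth respond equally, the cutoff reaches their full response size. I'd miss every agonist response smaller than that.

So I need an upper limit on the cutoff. I'll choose it before comparing groups, above the buffer noise in untreated wells and below unmistakable agonist signals. Eighteen intensity units suits one Fluo-4 setup, but I need our own number and constant acquisition settings.

Next I'll plot the uncapped cutoffs for both groups on one plate and open the traces and movies behind the biggest buffer values. If I find drift or movement, the higher cutoff stays and we fix the recording, since lowering it would admit false positives. If there's only low noise, the usual rule will do.

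If I find real transients, each well gets min(buffer mean + 3 SD, ceiling), and I count agonist ΔF values above that. I'll also give the percentage of cells whose buffer ΔF passes the ceiling. They could pad the agonist count, so the comparison needs running again without them.

Should the agonist target TRPV1, I can suggest 3 µM tetrodotoxin, which eliminates buffer responses while preserving TRPV1 signals. I can't assume that it preserves other receptors' signals.

The cap is usable, but I have no firm figure for how many real responders it brings back. I'll recount uncapped and at several ceilings, each with and without buffer responders. That tells me whether scoring drives my conclusion, though not why the cells react. I'll put forward only differences that survive both changing the ceiling and dropping those cells.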